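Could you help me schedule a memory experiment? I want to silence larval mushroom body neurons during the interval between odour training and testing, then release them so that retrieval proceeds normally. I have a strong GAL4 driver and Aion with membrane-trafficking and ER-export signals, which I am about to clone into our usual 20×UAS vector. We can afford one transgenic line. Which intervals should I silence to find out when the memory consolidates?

Change the vector before choosing intervals: use 5×UAS pUAST-attB at attP2. Trafficking signals reduce the expression needed, and excess can disturb neurons before illumination. Faulty learning or retrieval would then confound every interval you test. First confirm that dark-reared, retinal-fed larvae smell, learn and remember like parental and no-retinal controls. A light effect alone cannot establish that. If they are impaired, exclude light leaks and lower expression. Go stronger only if the baseline is normal and silencing inadequate. The evidence comes from a nociceptive circuit, so this check matters in yours.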